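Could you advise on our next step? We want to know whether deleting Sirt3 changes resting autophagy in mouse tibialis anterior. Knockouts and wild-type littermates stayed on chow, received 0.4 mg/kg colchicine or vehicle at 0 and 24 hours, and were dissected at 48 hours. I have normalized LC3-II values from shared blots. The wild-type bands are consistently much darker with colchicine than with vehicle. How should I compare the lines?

Most people would subtract each genotype's vehicle mean from its colchicine mean, and here that is right. Do so, then test the genotype-by-colchicine interaction.

That comparison can miss a difference when colchicine fails to raise LC3-II in fed mice. The rise is usual, but laboratories vary, so it needs checking in each colony. Your darker wild-type bands supply that check. Fasting during treatment is for colonies without the rise or for questions about induced flux, so your fed groups suffice. Keep the same dose in future cohorts, since 0.6 mg/kg can kill.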